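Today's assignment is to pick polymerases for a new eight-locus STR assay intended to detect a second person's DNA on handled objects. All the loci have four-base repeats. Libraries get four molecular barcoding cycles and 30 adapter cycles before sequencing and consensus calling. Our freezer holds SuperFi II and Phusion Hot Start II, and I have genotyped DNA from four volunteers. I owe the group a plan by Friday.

Ordinarily I'd choose by fidelity and optimize the longer PCR. But fidelity doesn't predict slippage, and the barcoding enzyme can influence even raw stutter more. Despite sharing proofreading and a binding domain, Phusion may give about half SuperFi II's stutter. Consensus keeps that ratio, since early mistakes can dominate a family.

That estimate has thin support, so I'll test both for barcoding on each volunteer's DNA, with identical adapter reactions. My score will be n−1 reads over assigned reads at each locus, first raw and then after consensus with a three-read minimum. Adapter optimization comes afterwards.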